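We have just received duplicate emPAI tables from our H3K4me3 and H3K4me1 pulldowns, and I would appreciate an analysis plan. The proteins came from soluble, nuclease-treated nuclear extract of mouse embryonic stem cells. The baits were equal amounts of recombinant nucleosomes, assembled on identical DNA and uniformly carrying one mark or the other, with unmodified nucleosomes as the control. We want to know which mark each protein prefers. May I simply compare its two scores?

You may, because a direct comparison answers your question.

Trouble with such scores arises when antibodies recover fragments of cellular chromatin and the winning mark is taken as a genomic address. There, the score reflects all the territory a protein occupied in the cell. Polycomb proteins spread around repressed promoters with similarly little of either mark, so they nearly tie, and PRC2 picks up false enhancer calls.

Your baits are recombinant nucleosomes that differ only in the mark, and proteins bind them from solution. The breadth of a protein's domains in the genome does not determine which marks it meets in your tubes. You therefore have no reason to flag Polycomb subunits on those grounds.

Average the duplicates and keep proteins that are reproducibly enriched on at least one modified bait over the unmodified control. Calculate emPAI(H3K4me3) / emPAI(H3K4me1), and assign the preference from the higher score. If the difference is within replicate scatter, report no clear preference. Apply the same rule to every protein, and present the results as mark preferences under your binding conditions.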